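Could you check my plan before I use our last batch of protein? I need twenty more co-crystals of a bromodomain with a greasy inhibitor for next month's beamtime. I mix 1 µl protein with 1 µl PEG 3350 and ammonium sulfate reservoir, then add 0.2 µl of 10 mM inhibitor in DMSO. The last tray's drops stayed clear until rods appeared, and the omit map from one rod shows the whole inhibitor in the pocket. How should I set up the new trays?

Set them up as before, with the DMSO stock.

The stock solvent becomes a concern when a hydrophobic compound comes out of solution on dilution into PEG and salt, leaving heavy precipitate and no crystals. That would be a reason to try a surfactant vehicle based on Cremophor EL. Your drops stayed clear, however, and your omit map shows bound inhibitor. DMSO is already delivering enough compound, and changing it would disturb a condition that works.

Keep the same protein concentration, reservoir and temperature. Combine 1 µl protein with 1 µl reservoir and add 0.2 µl stock. The starting inhibitor concentration is 10 mM × 0.2/2.2, or about 0.9 mM, with about 9% DMSO. Pipette that small addition carefully, since it sets both values.

Prepare enough replicate drops to give you spare crystals, and allow at least as long for growth as the first rods needed. Harvest and cool them in your established way. After collection, calculate an omit map for each dataset you intend to use, as you would for any complex.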